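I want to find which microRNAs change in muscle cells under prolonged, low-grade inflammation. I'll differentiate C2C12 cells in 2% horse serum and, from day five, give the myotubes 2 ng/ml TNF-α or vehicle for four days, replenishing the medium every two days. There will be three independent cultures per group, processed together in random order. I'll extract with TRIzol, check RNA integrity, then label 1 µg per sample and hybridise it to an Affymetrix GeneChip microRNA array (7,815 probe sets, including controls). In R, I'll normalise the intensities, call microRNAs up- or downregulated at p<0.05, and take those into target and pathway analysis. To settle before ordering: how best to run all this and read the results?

The point to settle is the significance rule. Testing 7,815 probe sets at p<0.05 would give roughly 390 hits even if TNF-α did nothing. Many probe sets are controls or cover other species, but even a few hundred expressed mouse microRNAs would yield roughly 10 to 25 chance hits. That could rival the real response to a mild treatment. Pathway analysis will not sort them out, because each microRNA has hundreds of predicted targets, and even random lists can produce convincing pathways.

Three cultures per group also give poor variance estimates and limited power once multiple testing is corrected. Increase to five or six if affordable, keep the randomised processing, and confirm that TNF-α worked by measuring a responsive transcript such as Il6 or Ccl2.

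Normalise with RMA, inspect array quality, and retain mature mouse microRNAs detected above background, filtering without reference to treatment. Use limma's moderated tests with Benjamini-Hochberg correction, and report fold changes alongside adjusted values. If nothing passes, treat the top-ranked microRNAs as candidates, without concluding that nothing changed.

Go ahead with the arrays, but replace raw p<0.05 with a prespecified false discovery rate, such as 5%. Confirm the leading changes by RT-qPCR in fresh cultures, and take only the supported microRNAs into target and pathway analysis, using genes expressed in myotubes as the background.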